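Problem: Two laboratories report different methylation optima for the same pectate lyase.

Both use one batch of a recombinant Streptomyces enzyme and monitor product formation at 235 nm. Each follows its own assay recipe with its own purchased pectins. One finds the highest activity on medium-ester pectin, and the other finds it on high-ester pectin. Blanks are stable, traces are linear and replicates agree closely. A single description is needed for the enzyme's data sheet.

Likely causes: The pectins may differ in chain length, which sometimes predicts activity better than degree of methylation (DM). The recipes may also differ in substrate concentration. DM often affects Km far more than Vmax, so a ranking obtained in dilute solution can be lost or reversed near saturation. Repeating the existing assays resolves neither cause.

Remedy:

1. Pool and extend the stocks to about fifteen pectins, with polygalacturonic acid and several products sharing a DM. Leave out rhamnogalacturonans.

2. Size every product by size-exclusion chromatography against pullulan. Note its apparent number-average molecular weight (Mn) and any broad or low-mass peaks.

3. Quantify galacturonic acid (GalA) by colorimetry, and methanol and acetate after saponification. In moles, DM = 100 × methanol/GalA and acetylation (DA) = 100 × acetate/GalA.

4. Remeasure initial rates with one shared recipe, beginning at pH 8, 1 mM calcium and 0.5 mg/mL substrate.

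5. Scale each predictor as z = (value − mean)/SD. Fit rate = b0 + b1·zDM + b2·zDM² + b3·zMn + b4·zGalA + b5·zDA, and weigh size against methylation. When products are scarce, remove DA first if it is under about 4%.

6. Confirm that Mn does not closely track DM, then delete each product in turn and refit. With just a handful of products, however many wells, compare similar-sized ones instead.

7. Titrate three pectins of similarly high Mn, around 0, 55 and 80% DM, from 0.01 to 2 mg/mL. Fit v = Vmax·S/(Km + S) and compare Km and Vmax/Km. Without a plateau, quote only Vmax/Km. Suspect calcium-induced thickening if rates fall at the top.

8. Plot activity against measured DM with Mn and concentration indicated. List an optimum only if it withstands size adjustment and matches the kinetics.

Limits: The size relationship is correlational, and some lyases lack it. Matching size profiles need no adjustment. The placement of methyl groups along the chain remains unknown.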